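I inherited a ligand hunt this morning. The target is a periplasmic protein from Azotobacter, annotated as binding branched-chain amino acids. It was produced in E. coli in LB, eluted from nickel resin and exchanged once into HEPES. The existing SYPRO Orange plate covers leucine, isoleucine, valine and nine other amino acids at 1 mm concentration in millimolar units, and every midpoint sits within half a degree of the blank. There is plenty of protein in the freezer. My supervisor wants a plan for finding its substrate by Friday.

A quick write-up would say "does not bind branched-chain amino acids", and might discard the correct answer. Both LB and the host are rich in these compounds, and nothing in this purification assures me that the site was emptied. Protein prepared this way can give no shift with its true ligand and then something like 10 °C after exhaustive dialysis.

I am tempted to argue that a millimolar excess would stabilise it regardless. That is what the equilibrium model says, but binding can reappear after stripping despite that prediction. I will not let the argument replace the test.

So I will save an aliquot and put the rest through four consecutive dialyses with strong agitation. One exchange can achieve little, because each newly vacant site catches ligand on its way out.

Next comes the decisive plate, with the same twelve compounds at 1 mM and 30 µM protein, treated and untreated side by side. If the treated blank melts lower, that supports something having been removed. After that I can add the remaining amino acids, since the annotation may have the family right and the member wrong.

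Should that plate be flat too, I will unfold in 6 M guanidine hydrochloride, dialyse twice to refold, filter and rescreen. I need to see a cooperative melt, while remembering that it only tells me the protein has folded.

Any shift of around 2 °C or above earns an isothermal titration, as do close analogues. I cannot rank affinities by degrees. With accurate concentrations I expect n near one. If it is much lower, I may have residual ligand or dead protein, and I will see whether more stripping raises it. Mass spectrometry could show an occupant directly.

I should tell my supervisor that the evidence for carryover is limited and largely indirect, and that this may not work. If stripped material still does nothing, I will try other compound classes, keeping misfolding and persistent occupancy open as explanations.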